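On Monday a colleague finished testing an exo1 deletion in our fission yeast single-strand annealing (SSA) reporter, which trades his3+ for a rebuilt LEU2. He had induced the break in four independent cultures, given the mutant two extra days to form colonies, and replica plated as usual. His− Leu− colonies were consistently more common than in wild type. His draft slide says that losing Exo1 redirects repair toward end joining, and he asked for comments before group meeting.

Nearly everyone would first read those double negatives as end joining, but colonies can carry the SSA product without growing on the leucine dropout. Neither replication nor extra incubation excludes this. He should pick at least 10–20 per strain from the nonselective plates and sequence their junctions with parental and Leu+ controls. The fraction with intact LEU2 and no intervening DNA tells him how much of that class belongs under SSA. He should also check for delay by qPCR of product and cutting over time. The slide's claim requires actual end-joining junctions.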